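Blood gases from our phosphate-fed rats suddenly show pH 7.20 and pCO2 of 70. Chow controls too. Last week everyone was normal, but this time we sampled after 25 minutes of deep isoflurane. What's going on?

This is almost certainly acute respiratory acidosis from the isoflurane. Deep anaesthesia depresses breathing, and 25 minutes is ample time for CO2 to build up. Your numbers give a bicarbonate of about 26 mmol/L, which fits acute CO2 retention with little metabolic component. With chow controls affected too, there's no reason to blame the phosphate.

Next time, induce at 3 to 4%, drop promptly to about 1.5 to 2%, and sample as soon as the toe pinch reflex has gone, ideally within five minutes. Anaesthetise one rat at a time, take the gas before any other procedure, and keep the timing identical across groups. Keep the rat at 37 degrees with its neck straight and nothing pressing on its chest. Watch the breathing itself, because on oxygen a rat can stay pink and well saturated while badly hypoventilating.

The quickest check is to sample one or two rats early under light anaesthesia and again after your 25 minute routine. Arterial pH should start near 7.4, with a pCO2 around 35 to 50, and then worsen. If the first sample is already bad, look for rebreathing from low gas flow, a roomy nose cone or exhausted absorber, if you use one. About 0.5 to 1 L/min through a snug cone is usual. If that's fine, run the analyser's controls and confirm that you used the same sampling site as last week, since venous blood reads somewhat higher for CO2.

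If you need the full 25 minutes for surgery, intubate and ventilate, starting around 7 to 8 mL/kg and 70 breaths a minute, and adjust to a pCO2 near 40. For true resting values, sample conscious rats through an implanted arterial catheter.

Don't use this batch's gases to judge the diet or pool them with last week's. Flag plasma phosphate, ionised calcium, potassium and PTH from the same bleed too, because acute hypercapnia can shift them all.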